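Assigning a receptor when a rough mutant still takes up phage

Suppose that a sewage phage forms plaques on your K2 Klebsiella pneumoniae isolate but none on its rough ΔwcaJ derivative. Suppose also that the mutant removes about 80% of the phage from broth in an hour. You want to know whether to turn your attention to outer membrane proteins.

First find out what polysaccharide the mutant still carries, because roughness and resistance do not tell you. In K. pneumoniae K7, ΔwcaJ retains large polysaccharide and adsorbs most of phage GH-K3 within an hour, while an equally rough mutant binds almost none. Whether the phage binds that polymer is unsettled. Results differ between labs, so test your own pair.

1. Mix at least two different capsule mutants, separately, at 2 × 10⁹ CFU/ml with 2 × 10⁷ PFU/ml phage at 37°C. Include a cell-free control and the wild type, sampling the latter before progeny emerge.
2. Titre free phage at 10 and 60 minutes. The fraction adsorbed is 1 − (sample titre ÷ control titre).
3. Extract polysaccharide from any mutant that binds, removing protein, nucleic acid and lipopolysaccharide. Compare its size distribution with wild-type extract on 12% SDS-PAGE stained with alcian blue.

If large polymer remains, first try a capsule-specific depolymerase to see whether band and binding vanish together. If cells chemically shown to lack capsule still bind, pursue another receptor.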